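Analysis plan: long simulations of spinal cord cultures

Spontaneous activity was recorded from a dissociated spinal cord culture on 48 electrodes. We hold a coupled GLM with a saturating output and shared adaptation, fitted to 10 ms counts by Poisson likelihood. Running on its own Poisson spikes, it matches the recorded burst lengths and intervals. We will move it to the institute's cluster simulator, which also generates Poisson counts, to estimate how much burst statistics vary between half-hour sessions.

We will transfer the complete fitted model unchanged and use the cluster's built-in sampler, since that is the distribution under which it was both fitted and validated. The transfer will include biases, coupling filters, output function, adaptation gains and timescales, and the 10 ms bin width.

Additional work would be needed if the parameters came from a strongly overdispersed negative-binomial fit. In such models, stretches of empty bins seem to help terminate saturated activity, and substituting Poisson draws can lengthen bursts while leaving them frequent. Our model already starts and stops its bursts correctly with Poisson counts, and the move removes no source of variability. We will therefore add no gamma multiplier and perform no refit.

To catch implementation errors, we will first compare one free run with the recording on burst duration, spikes per burst, interburst interval and order of electrode recruitment. We will then simulate 200 half-hour sessions with independent seeds, discarding an initial settling period from each. For every burst statistic, we will report the median and central 95% range across sessions, as variability predicted by the model.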